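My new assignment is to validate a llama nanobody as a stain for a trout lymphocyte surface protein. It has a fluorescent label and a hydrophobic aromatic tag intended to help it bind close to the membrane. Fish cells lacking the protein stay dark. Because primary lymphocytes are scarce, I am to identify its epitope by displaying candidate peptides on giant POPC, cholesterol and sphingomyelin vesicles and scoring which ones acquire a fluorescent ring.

Every candidate could score positive here. Cholesterol helps aromatic tags stick to naked bilayers, whereas fish cells are probably protected by surface carbohydrates. Before mapping, I'll prepare peptide-free vesicles spanning 0 to 5 mol% DSPE-PEG2000 and add nanobody at staining concentration. Using ring intensity divided by background on at least 20 vesicles each, I'll select the minimum PEG that makes the aromatic-tagged nanobody read like the label-only version. I expect around 3 mol%, although that comes from one Fab and may not transfer. All candidate peptides then go into that coated mixture, alongside empty controls.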